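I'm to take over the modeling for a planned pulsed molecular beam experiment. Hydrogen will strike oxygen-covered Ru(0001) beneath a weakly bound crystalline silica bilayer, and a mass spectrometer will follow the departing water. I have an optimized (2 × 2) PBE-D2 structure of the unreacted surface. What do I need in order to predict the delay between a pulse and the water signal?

My delay includes entry, reaction and escape, so surface barriers alone won't do. Nor can I simply inherit the input file's constraints. In this system, lateral pinning raises the OH + H barrier by roughly 0.7 eV, yet greatly accelerates water escape and modestly accelerates hydrogen entry. I can't guess the net effect on a pulse.

I'll run those bands with a free film, then with every film atom's starting x and y frozen and z free. OH formation barely responds, so once is enough there. I need passage through both layers, with the highest point defining hydrogen adsorption and desorption, and water's barriers folded into one effective escape constant.

Then comes the real test, which is simulating the pulse with each set. I'll watch for trapped water and vary forward and reverse constants together. The two delays needn't bracket reality.

If they differ, film position or imposed stiffness might be responsible. I'll fix only the lateral center of mass, and sample more positions if the shift survives.

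If the delay hardly moves, I'll keep one treatment and record the barrier spread. If it changes our interpretation, I'll report complete pathways for both.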